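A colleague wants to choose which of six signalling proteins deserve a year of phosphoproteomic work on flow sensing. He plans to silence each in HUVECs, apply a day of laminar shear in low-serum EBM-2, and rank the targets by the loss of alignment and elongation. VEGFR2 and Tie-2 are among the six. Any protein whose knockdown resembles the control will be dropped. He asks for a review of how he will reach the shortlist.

The shortlist would depend on his choice of basal medium. In EBM-2, he would keep Tie-2 and discard VEGFR2. In M199, silencing either one suppresses alignment and elongation. The VEGFR2 discrepancy persists with identical serum and no growth supplements, and its mechanism has not been identified. Whether his other four proteins behave similarly is an open question, so each needs both media before being dropped.

Checking receptor activation would not rescue the original design. Flow induces VEGFR2 phosphorylation even in EBM-2, so that signal does not predict what knockdown does to alignment.

I recommend this revision.

1. Prepare all six knockdowns and a non-targeting control from the same donor. Seed at 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2.
2. Assign every siRNA to both M199 and EBM-2, each with 2% fetal bovine serum and 1% penicillin/streptomycin. Change over four hours ahead of flow.
3. Hold shear at 15 dyn/cm² for 24 hours throughout, because its magnitude can also alter knockdown results.
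4. Establish in each medium that the targets are depleted and the monolayers intact. Tie-2 doubles as the positive control, although a few of those cells will lift off in low-serum M199.
5. Obtain angles and axis ratios from ellipses fitted to VE-cadherin outlines, covering over 500 cells and at least five fields per channel.
6. Calculate each target's effect against the control in the same medium, and test whether the two effects differ.

A target that is negative in both can move down the ranking, with the qualification that only these media and this shear were tested and that remaining protein might suffice. He should retain every target that impairs the response in either medium, record any medium dependence, and collect its phosphoproteomic samples in a medium where the defect appears. For VEGFR2, he should budget for M199.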